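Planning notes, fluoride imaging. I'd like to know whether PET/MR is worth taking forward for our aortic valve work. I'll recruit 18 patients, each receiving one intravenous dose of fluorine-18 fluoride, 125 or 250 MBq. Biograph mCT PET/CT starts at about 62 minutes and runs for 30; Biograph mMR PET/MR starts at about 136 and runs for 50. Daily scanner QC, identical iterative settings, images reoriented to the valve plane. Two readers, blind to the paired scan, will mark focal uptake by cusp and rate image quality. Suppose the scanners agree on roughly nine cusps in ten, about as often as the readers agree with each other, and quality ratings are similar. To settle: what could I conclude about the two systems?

Each patient is their own control, so disease burden and injected dose are shared by the two scans. Reader agreement is the sensible benchmark: if two people looking at the same images disagree on one cusp in ten, I can't expect two scanners to do much better.

PET/MR always comes second, so could timing be producing the agreement? The scan midpoints are about 77 and 161 minutes. With a half-life of 110 minutes, roughly 60% of the activity remains at the second, but the acquisition is 50 minutes against 30. Multiplying 0.6 by 50/30 gives about one, so the longer scan offsets the decay. Fluoride bound to calcifying tissue stays put over this interval, so the same cusps should be positive. Blood activity continues to clear, which will help contrast in the later scan. That would matter for comparing tissue-to-background ratios or ranking the hardware, and it may help the quality ratings somewhat. But it would not put uptake in the correct cusp on a system unable to localise it, and I can keep the same delay in future PET/MR work. It doesn't change the decision.

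There will be about 54 cusps, clustered within 18 patients, so nine in ten means around five disagreements, with an interval of very roughly 80 to 96% agreement. I'll report the paired positive and negative counts alongside that figure. This is enough precision for a feasibility decision.

I could conclude that, with these protocols, PET/MR locates focal valve fluoride uptake in close agreement with PET/CT and gives images of similar rated quality. Changing scanner alters the reading about as much as changing reader does. PET/MR would be worth taking forward for our aortic valve work.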